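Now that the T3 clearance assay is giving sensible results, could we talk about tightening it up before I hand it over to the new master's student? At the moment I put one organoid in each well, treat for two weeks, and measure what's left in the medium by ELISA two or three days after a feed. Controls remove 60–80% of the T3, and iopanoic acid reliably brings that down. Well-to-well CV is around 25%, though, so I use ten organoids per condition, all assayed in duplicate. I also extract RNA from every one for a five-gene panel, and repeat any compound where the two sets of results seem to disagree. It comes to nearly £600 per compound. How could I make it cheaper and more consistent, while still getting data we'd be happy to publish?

I'd make clearance the single routine endpoint, correct it for organoid size, and keep qPCR for hits. Freeze the spare organoids, then extract three pools per condition when needed. Stop repeating compounds just because the readouts disagree: clearance and transcription measure different things, and a receptor antagonist can legitimately separate them. Over two weeks, the MCT8 blocker silychristin can reduce clearance yet raise T3-responsive genes, just like iopanoic acid, so don't require lower expression of a hit. Repeat when controls fail.

Size is probably your biggest source of variation. Seed a fixed cell number, select organoids within about 10% of the median diameter, and randomise them across the plate. A 10% difference in diameter is roughly 30% in volume. Photograph them again at sampling, and measure ATP on a few so that toxicity doesn't pass for inhibition.

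For the final feed, do a complete medium change with an exact volume, then sample at a fixed time. Mixing two and three days adds avoidable variation, and 80% depletion compresses differences. Run one 24, 48 and 72 hour time course and choose the point nearest 50% removal. Fill the edge wells with PBS and include cell-free wells for adsorption and evaporation. Calculate the rate as the natural log of cell-free T3 over sample T3, divided by time and organoid size.

Your existing data will show where to cut. If ELISA duplicates agree within about 10%, run samples singly, keeping standards and quality controls in duplicate. If the CV falls to 18%, six organoids give slightly better precision than ten do now. Together, that takes you from twenty ELISA wells per condition to six. If it stays at 25%, keep ten organoids and pool their medium in pairs. With less qPCR, I'd expect either to roughly halve the cost per run.

For publication, confirm results in three independent differentiations and treat those as your n. Check hits for ELISA interference in cell-free medium. If a hit needs a mechanism, send pooled medium for LC-MS/MS alongside both reference inhibitors: a shift from 3′-T1 towards 3,3′-T2 suggests deiodinase inhibition, while an unchanged balance suggests transport inhibition. Give the student written acceptance limits from your historical controls, and have them reproduce vehicle and iopanoic acid results twice before starting. Frozen aliquots of one pooled medium, run on every plate, will reveal drift cheaply.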